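After three days in low oxygen, natural killer cells in mixed blood cultures show a weaker interferon response than controls. After seven, the ranking reverses, probably because the controls divide and lose output. Cultures keep changing while we wait, so a late observation can misrepresent an early effect.

**Exercise**

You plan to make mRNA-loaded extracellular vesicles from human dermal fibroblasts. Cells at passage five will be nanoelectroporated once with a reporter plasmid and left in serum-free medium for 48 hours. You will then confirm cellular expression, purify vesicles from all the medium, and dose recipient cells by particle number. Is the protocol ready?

**Solution**

One stimulus is followed by a long unobserved stretch, in which a response could come and go. The 48-hour harvest resembles the week-long culture, and loading is the effect at risk. However, medium accumulates vesicles, so early ones would be diluted by emptier successors. Each dose would carry less mRNA, making fibroblasts seem poor producers. You therefore need a stopping time for collection.

In adipose-derived stem cells, export shows no evident lag: vesicle and cellular mRNA both peak around 8 hours, and particle release around 12. Vesicle mRNA then falls while expression and secretion remain high. For fibroblasts this is only a suspicion, so run a pilot, collecting and replacing medium every 4 hours. At each possible stopping time, divide cumulative transcript copies by cumulative particles. End collection when further intervals mostly add particles.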